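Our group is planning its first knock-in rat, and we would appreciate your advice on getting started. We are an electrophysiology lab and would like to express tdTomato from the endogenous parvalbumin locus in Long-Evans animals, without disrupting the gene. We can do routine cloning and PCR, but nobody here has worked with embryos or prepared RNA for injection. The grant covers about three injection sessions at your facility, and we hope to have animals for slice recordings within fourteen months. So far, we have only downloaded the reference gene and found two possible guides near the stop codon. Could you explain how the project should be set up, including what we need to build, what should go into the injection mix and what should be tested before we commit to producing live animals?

I'd insert P2A-tdTomato immediately before the Pvalb stop codon, which preserves the coding sequence and fills cells for patching. You can buy the guides and Cas9, and leave embryo work to the facility.

1. In months 1 and 2, sequence the region in your Long-Evans stock, since outbred rats vary. Have both guides tested in embryos, favouring efficient cutting within about 10 bases of the stop.
2. By month 3, build and fully sequence a promoterless plasmid donor with 1 kb arms and the guide site destroyed. Use recombination-deficient bacteria, because tdTomato is a tandem repeat.
3. In month 4, use one session for a pronuclear injection pilot with about 30 ng/µl Cas9 protein, 15 ng/µl synthetic guide and 5 ng/µl endotoxin-free donor in injection buffer. Genotype both junctions from outside the arms, as embryos are unlikely to fluoresce.
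4. If roughly 5 to 10% are positive, use the remaining sessions for transfers. Otherwise, switch to an AAV6 donor with electroporation.
5. Breed founders around months 8 to 10, then verify sequence, copy number and overlap with parvalbumin staining in their offspring.

That allows recordings from heterozygotes around months 12 to 14, with little slack. Ask whether guide testing counts as a session, and check the rat repositories first, since a Pvalb-Cre rat with a viral reporter is a useful fallback.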